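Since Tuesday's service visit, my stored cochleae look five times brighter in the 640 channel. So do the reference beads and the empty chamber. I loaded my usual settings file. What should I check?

Check the actual 640 laser output first. With the beads and empty chamber brighter too, the change is in the instrument or software, and your cochleae are probably fine. A settings file usually stores power as a percentage, so a realigned fibre, replaced laser or removed neutral density filter can deliver much more light at the same setting. Ask the engineer what was changed, and keep the power low meanwhile to avoid bleaching.

Before adjusting anything, compare raw bead counts from before and after Tuesday to exclude display scaling, and compare the metadata for exposure, gain, bit depth, binning and filter. Detector settings are the next likeliest cause, since updates can reset options that your file doesn't store. Two by two binning, for example, can give four times the counts. If the other channels are brighter too, suspect the shared detector or a common attenuator.

Then take a frame with the lasers off and another of the empty chamber with 640 on. A raised laser-off frame points to detector offset, gain or stray light, and repeating it with the room dark identifies stray light. Next, subtract the local background from the beads. If their net signal is also up fivefold, it is excitation power or detection sensitivity, and a power meter at the sample position will separate these if you have an earlier reading or specification. If mainly the background has risen, look for a wrong or badly seated emission filter passing laser light. Leave any internal optics to the engineer.

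If it is simply more power, lower it until the beads match their old background-subtracted counts, confirm with one previously imaged cochlea, and save a new, dated settings file. Record milliwatts as well as percent for next time.

Check scans taken since Tuesday for saturation and repeat any that clipped. Unsaturated scans can be normalised to the beads if the change is purely multiplicative, but treat the service date as a batch boundary in intensity comparisons.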